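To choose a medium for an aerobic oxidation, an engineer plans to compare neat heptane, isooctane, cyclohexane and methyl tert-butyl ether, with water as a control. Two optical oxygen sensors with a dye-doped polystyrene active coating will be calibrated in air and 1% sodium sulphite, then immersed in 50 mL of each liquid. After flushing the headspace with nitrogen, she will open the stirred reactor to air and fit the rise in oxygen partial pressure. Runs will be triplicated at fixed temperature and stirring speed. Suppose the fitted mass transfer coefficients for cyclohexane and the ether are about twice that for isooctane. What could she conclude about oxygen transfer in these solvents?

Consider what a dye molecule in the coating experiences. During calibration it sits in glassy polystyrene, which sets how often oxygen reaches and quenches it. In water that environment persists, and bulky isooctane enters only slowly, with heptane somewhat more intrusive. Cyclohexane and methyl tert-butyl ether have much greater affinity for polystyrene. Probably within minutes, while the nitrogen flush is still running, a thin coating swells, softens and may begin dissolving. By the time air arrives, the dye is more easily quenched or is washing away.

A constant scaling error would cancel from the rate fit, but quenching is nonlinear and this coating keeps changing. An oversensitive sensor read against its old calibration can appear to reach air saturation early, easily enough for a twofold error. Both sensors could agree throughout while the water control looks perfect.

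She therefore cannot conclude that these two solvents transfer oxygen faster, because they are precisely the ones most likely to damage her sensors. Their coefficients are probably corrupted, and the true ranking remains unknown. I would repeat the comparison with solvent-resistant probes, checking nitrogen and air readings and response time in each liquid before and after the runs.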